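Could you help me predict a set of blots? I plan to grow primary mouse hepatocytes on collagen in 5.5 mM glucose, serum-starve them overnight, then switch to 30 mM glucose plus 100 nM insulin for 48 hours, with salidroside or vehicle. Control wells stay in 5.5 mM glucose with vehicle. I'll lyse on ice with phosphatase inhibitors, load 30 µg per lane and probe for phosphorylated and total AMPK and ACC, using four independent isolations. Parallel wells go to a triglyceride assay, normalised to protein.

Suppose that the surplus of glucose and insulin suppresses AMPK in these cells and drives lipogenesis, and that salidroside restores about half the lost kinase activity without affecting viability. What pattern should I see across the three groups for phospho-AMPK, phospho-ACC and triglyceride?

Phosphorylation of AMPK at Thr172 tracks its activation, and active AMPK phosphorylates ACC at Ser79, which restrains fatty acid synthesis. The two phospho-signals should therefore move together, with triglyceride moving the opposite way.

The extra glucose also adds about 25 mOsm, so could osmotic stress shape the pattern? That is only about 8% of the medium's osmolarity, and glucose equilibrates quickly across hepatocyte membranes through GLUT2, leaving little sustained pull on cell water. Strong hyperosmotic stress also tends to activate AMPK, the opposite of the change you describe. Both high-glucose groups share the same increase, so it cannot account for a difference due to salidroside.

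Express each phospho-band relative to its own total protein, and compare groups within each isolation. Total AMPK should be fairly steady. Total ACC may rise over 48 hours because glucose and insulin induce lipogenic enzymes, so the phospho-ACC ratio may fall more clearly than the raw band does.

As a rough illustration, if glucose and insulin lower the phospho-AMPK ratio from 1.0 to 0.4, recovery of half the loss would bring it to about 0.7. Phospho-ACC should follow, though not necessarily in exact proportion. Triglyceride need not land halfway, because it accumulates throughout the treatment and is also driven by substrate supply and insulin independently of AMPK.

You should see the highest phospho-AMPK and phospho-ACC ratios and the lowest triglyceride in the 5.5 mM controls. High glucose plus insulin with vehicle should give the lowest ratios and the most triglyceride. The salidroside group should be intermediate on all three, with both phospho-signals partly restored and triglyceride reduced but still above control.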